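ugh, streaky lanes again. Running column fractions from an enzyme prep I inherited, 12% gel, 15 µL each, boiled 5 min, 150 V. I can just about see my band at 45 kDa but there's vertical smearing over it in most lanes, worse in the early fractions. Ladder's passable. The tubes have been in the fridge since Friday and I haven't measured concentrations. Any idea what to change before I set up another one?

My bet is too much protein, plus precipitate from the weekend in the fridge. A passable ladder points to the samples.

1. Spin the fractions at top speed for 10 minutes and keep the supernatants. Save any pellets, in case your enzyme has dropped out.
2. Do a quick Bradford and load 2 to 5 µg for Coomassie.
3. Use fresh reducing sample buffer, heat at 70 °C for 10 minutes and spin again. Run at 100 to 120 V.
4. Check the column buffer. Early fractions from a hydrophobic interaction column are salty, so desalt those.

Run your worst fraction spun, spun and diluted fivefold, and desalted, to see which fix works. If smearing persists mainly below 45 kDa, suspect proteolysis, add inhibitors and freeze aliquots.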